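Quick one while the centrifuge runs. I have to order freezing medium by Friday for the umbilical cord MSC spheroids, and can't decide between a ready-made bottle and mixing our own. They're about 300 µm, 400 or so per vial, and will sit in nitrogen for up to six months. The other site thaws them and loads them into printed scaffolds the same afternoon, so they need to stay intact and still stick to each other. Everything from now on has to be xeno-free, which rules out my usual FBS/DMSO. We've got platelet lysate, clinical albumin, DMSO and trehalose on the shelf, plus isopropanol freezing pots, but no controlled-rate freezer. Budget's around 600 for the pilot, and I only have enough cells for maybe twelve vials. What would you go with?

I'd buy a ready-made, animal-component-free 10% DMSO medium such as CryoStor CS10. A 100 mL bottle should fit your budget, and it removes one variable when cells are scarce. Freeze eight vials in that and four in 10% DMSO with 5% albumin in Plasma-Lyte or basal medium, which is the cheaper long-term option if it performs equally well.

1. Equilibrate the spheroids in 1 mL of cold freezing medium for 15 to 20 minutes so that DMSO reaches the core.
2. Put them in a prechilled isopropanol pot at minus 80°C overnight, then move them to vapour-phase nitrogen. You don't need a controlled-rate freezer.
3. Thaw at 37°C until a sliver of ice remains, then dilute tenfold over five minutes with medium containing 5% platelet lysate, plus heparin if your lysate needs it.
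4. Let them settle, wash once and rest them for one to two hours in a low-attachment dish, well spread out so they don't clump.

Use wide-bore tips rinsed with albumin throughout, since spheroids stick to bare plastic.

After a week, have the other site thaw two vials of each and check intactness, next-day viability and fusion at 24 to 48 hours, keeping the rest for three and six months. If fusion is poor with both, try overnight recovery before changing the medium. If live/dead staining shows a dead outer layer, try washing out the DMSO in albumin-rich medium, then lowering the protein in five-minute steps. This can protect the fusing surfaces of cartilage microtissues, but may not carry over to yours, so test one vial first.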